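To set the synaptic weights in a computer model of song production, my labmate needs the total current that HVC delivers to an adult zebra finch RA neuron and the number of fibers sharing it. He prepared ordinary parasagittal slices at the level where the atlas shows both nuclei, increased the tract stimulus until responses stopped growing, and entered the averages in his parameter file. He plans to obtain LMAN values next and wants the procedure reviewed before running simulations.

These parameters describe whatever wiring survived slicing, so the model may receive too little HVC drive from too few fibers. A response levels off once the surviving axons are recruited, however many were cut. Seeing two nuclei on one atlas page does not establish that their axons remain at that depth, and this pathway appears to be better preserved by an angled cut.

He should repeat the measurement as follows.

1. Fix a wedge of roughly 26° to the cutting stage. Divide the brain at the midline and seat each half medial surface down, with its dorsal margin toward the wedge's thin end.
2. Slice at 300 µm and record from the section with the greatest share of RA, exceeding 600 µm in width, and the densest HVC bundles.
3. Stimulate those bundles about 1 mm dorsal to RA while clamping at −70 mV under blockade of fast inhibition.
4. Take total input from a plateau that does not move when the stimulus is tripled. Take unitary input from successful trials when 25–75% are failures.
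5. Divide each total by the adult mean unitary current to estimate fiber number.

The wedge angle has little formal support, so in his first birds he should cut the opposite hemisphere flat. Maximal current is the deciding measure, because a higher total with the same unitary size means more intact fibers. If the two planes tie, he should check the wedge's orientation and sample nearby angles before settling on one.

At room temperature in 4 mM each of calcium and magnesium, he can expect totals somewhat under a nanoampere and around ten inputs, with wide variation between cells. The count assumes linear addition and still omits severed fibers, so his simulations should also explore higher values.

The wedge does not carry over to LMAN inputs. Those call for coronal slices, stimulated about 1 mm lateral to RA.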